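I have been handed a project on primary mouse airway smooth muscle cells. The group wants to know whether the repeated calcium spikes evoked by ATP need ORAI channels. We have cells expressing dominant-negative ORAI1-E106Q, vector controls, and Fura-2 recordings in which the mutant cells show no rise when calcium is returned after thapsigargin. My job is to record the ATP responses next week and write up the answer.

What would I conclude if the mutant cells kept spiking? I could not call the spikes ORAI-independent, because influx too small for Fura-2 to detect may still refill the stores. That explanation is inferred from carbachol-stimulated HEK293 cells, where E106Q inhibits oscillations only partly. In HSG salivary cells it largely stops them, so I cannot assume either outcome in muscle. Above all, I need to see what zero entry looks like during the ATP response itself.

First, I will titrate ATP until most controls oscillate. I will then record control, mutant and zero-entry cells side by side in 2 mM Ca2+ for about 15 minutes, keeping mutant expression comparable. Having no ORAI triple knockout, I will use controls in 5 µM Gd3+ as my reference, checking against Ca2+-free buffer that this dose works here.

Second, I will give spiking mutant cells 5 µM Gd3+. If they stop, residual entry was probably sustaining them. Cells that already lack entry should show no further inhibition.

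Third, I will follow the ATP recordings with thapsigargin, using Gd3+-free runs to relate each cell's spiking to its maximal entry.

Fourth, I will score cells as oscillating (repeated spikes returning to baseline), plateau (at least 25% of the initial peak for five minutes) or nonresponding (one spike at most). I will report fractions per coverslip and frequency among oscillators. The oscillating fraction alone could fool me, since reducing entry can turn plateaus into oscillations.

Fifth, if responses run down, I will repeat with 1 mM Gd3+, which blocks extrusion as well as entry. Restored spiking would indicate that release and reuptake are intact.

I will describe the block as complete only if the mutant matches the zero-entry reference and 5 µM Gd3+ has no further effect. Any claim about downstream signaling will need its own measurement.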